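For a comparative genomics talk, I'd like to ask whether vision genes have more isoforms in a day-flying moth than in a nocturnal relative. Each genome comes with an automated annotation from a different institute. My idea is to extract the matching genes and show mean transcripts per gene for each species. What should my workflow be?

Your means could differ simply because one annotation stops counting sooner. Counts end at ten in Ensembl release 112 for salmon Ssal_v3.1, so both moths deserve a look.

Before extracting vision genes, build a transcripts-per-gene frequency table from each unfiltered GTF. Tails that taper to a few isolated high values allow the usual analysis. Follow up a sharp cutoff or crowded maximum in the institute's pipeline documentation.

Wherever there is a ceiling, read that count as "at least this many", and put the proportion of vision genes reaching it on your slide.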